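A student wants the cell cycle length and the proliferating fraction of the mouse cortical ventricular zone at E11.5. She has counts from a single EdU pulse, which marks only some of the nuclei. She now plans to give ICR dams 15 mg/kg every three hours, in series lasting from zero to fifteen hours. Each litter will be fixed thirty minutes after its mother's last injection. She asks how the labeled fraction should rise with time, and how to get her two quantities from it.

Begin with how a nucleus acquires label. Suppose a fraction GF of cells is cycling, with cycle length Tc and S-phase length Ts, and that these cells are spread evenly around the cycle. One pulse marks those currently in S phase, giving a labeled fraction of GF × Ts/Tc.

EdU is available only briefly after each injection. A cell can therefore slip through unlabeled if its entire S phase fits between doses. With S phase lasting roughly four hours or more, three-hour spacing closes that gap.

A second constraint arises when the pups must be born and reared. Frequent injections around this stage can lose almost whole litters to stillbirth or abandonment, so survival then dictates wider spacing. Here, every litter is fixed half an hour after its final dose. Delivery and nursing never occur, and she can keep her three-hour schedule.

New cells enter S phase at a rate of GF/Tc. At time t after the first injection, the labeled fraction is therefore

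L(t) = GF × (Ts + t)/Tc.

This rises until t = Tc − Ts, when all cycling cells are labeled and L levels off at GF. The procedure follows directly.

1. Collect several litters at each duration, measuring t from first injection to fixation.
2. Count EdU-positive nuclei and all nuclei in matched ventricular zone sectors, and average their ratio within each litter.
3. Read GF from the plateau, extending the series if none appears.
4. Fit a line to the rising points, obtaining slope m and intercept b.
5. Calculate Tc = GF/m and Ts = b/m.
6. Confirm that Ts exceeds the injection interval and that the plateau begins near Tc − Ts.

These estimates are approximate because the population is growing and not uniform. EdU can also harm tissue, so she should compare dying cells and mitotic figures with those in vehicle-injected litters.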